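It would be easy to read myelin transcripts in bead-purified astrocytes as something astrocytes make. But I learn that the ACSA-2 antibody used to capture them from young mouse forebrain also brings down myelin-forming cells, probably because some bear its target. One population gets credit for another's genes.

My other reading concerns stool DNA in short bowel syndrome. Most genes of a bile acid pathway can be detected where its products are almost missing, probably because bacteria lacking the pathway carry similar genes from the same large enzyme families. A majority vote overcalls the pathway. In both cases, a supposed identifier catches more than its name promises.

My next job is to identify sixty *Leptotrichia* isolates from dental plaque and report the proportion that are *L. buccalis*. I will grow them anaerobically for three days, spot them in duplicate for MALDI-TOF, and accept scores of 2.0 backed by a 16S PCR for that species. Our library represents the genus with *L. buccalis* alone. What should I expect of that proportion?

The library spectrum is my antibody, collecting whatever resembles its target closely enough. The PCR is my extra vote, and may be no more discriminating, since near relatives share primer sites as well as proteins. I suspect the proportion will be too high. Unlike the astrocytes, though, my colonies won't benefit from further purification, because a pure culture can still be misnamed.

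In the related genus *Streptobacillus*, a sparse library can reject distant species yet accept one with only about 89% genome identity as *S. moniliformis*, with both diagnostic PCRs agreeing. Such results fix only the genus. Experience varies between labs, and I can't assume it carries over to mine. I'll write "*Leptotrichia* sp." for now, build a *groEL*, *recA* and *gyrB* tree with type strains, and resolve uncertain placements by average nucleotide identity at 95–96%. Then I'll add confirmed spectra and see whether the nearest relative separates before trusting routine scores.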